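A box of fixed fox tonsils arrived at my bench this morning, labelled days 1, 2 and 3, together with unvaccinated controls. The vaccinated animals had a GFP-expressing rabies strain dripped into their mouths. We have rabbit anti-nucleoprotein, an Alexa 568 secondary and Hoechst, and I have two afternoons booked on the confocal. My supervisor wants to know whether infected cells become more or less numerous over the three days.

Scanning for green would save microscope time, but would it mean the same thing each day? It matches nucleoprotein (N) on day 1. On days 2 and 3, N keeps accumulating and some cells rich in it have no visible GFP. I could report a decline while those cells were still sitting in the tissue. Demanding both colours would lose them too.

So N will decide both where I look and what I count. I will take evenly spaced 150 µm slices, protect the surface epithelium, stain them and tile at 561 nm. The unvaccinated tonsils and a secondary-only slice will fix my threshold. In detailed stacks, I will count nucleated cells with cytoplasmic N above it, checking for inclusions, and only then read their GFP.

For each fox, I will divide all N-positive cells by all the volume I surveyed, even where I found nothing. Little is known about how many lack GFP, so I will plot that proportion by day as well. My report should also say that N staining alone cannot prove continuing virus production.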